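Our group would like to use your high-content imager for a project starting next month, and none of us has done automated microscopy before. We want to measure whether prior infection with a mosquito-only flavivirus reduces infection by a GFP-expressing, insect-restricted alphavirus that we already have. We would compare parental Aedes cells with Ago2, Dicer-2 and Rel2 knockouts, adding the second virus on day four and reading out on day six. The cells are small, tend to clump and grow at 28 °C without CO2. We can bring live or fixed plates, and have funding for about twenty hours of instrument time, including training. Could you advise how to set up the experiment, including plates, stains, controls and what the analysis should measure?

First, follow each line through day six with flavivirus alone, comparing appearance and MTT viability with its mock. Without RNAi, Ago2 and Dicer-2 knockouts may be badly damaged, mimicking exclusion even at matched cell numbers. If so, try earlier challenge or persistently infected cultures.

Bring fixed plates, which avoids needing 28 °C on the imager.

1. Use black, optical-bottom 96-well plates coated with poly-D-lysine. Strain cells and pilot 5,000 to 20,000 per well, filling edge wells with PBS.
2. Include uninfected, flavivirus-only, alphavirus-only and doubly infected wells for every line, in triplicate, across three experiments. Aim for 30 to 50% GFP-positive cells with alphavirus alone.
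3. Fix in 4% formaldehyde for 20 minutes, then stain with Hoechst and far-red CellMask. Confirm flavivirus infection by RT-qPCR in parallel wells.
4. Image nine fields per well at 20×, or 40× if nuclei merge.
5. Measure cell number, percentage GFP-positive and GFP intensity, normalising to each line's alphavirus-only control. Report viability alongside, since a damaged knockout leaves that gene's role unresolved.

Allow four hours for training, four for the pilot, nine for experiments and three spare.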